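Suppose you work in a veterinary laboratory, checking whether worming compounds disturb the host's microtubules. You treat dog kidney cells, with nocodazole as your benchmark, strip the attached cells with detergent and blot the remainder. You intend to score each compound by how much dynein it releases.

Your benchmark could score as harmless. Although nocodazole depletes tubulin from that remainder, dynein, dynactin, BICD2 and LIS1 can increase, apparently by collecting on the nuclear envelope, which detergent leaves behind. The background itself responds to treatment, so a band's change is whatever other structures gained minus whatever microtubules lost. Score the loss of tubulin and MAP4 instead, and never normalise to dynein. Since this fractionation pattern comes from one human line, stain your dog cells for dynein, treated and untreated, before and after extraction, and look for a nuclear ring.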